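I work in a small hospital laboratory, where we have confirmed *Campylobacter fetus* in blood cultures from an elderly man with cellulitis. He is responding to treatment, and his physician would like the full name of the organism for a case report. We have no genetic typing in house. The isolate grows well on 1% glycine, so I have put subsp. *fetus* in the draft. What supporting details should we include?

Run a glycine series, and keep that name only if growth continues above 1.1%. Although *fetus* is much likelier in human blood, your plate does not exclude *venerealis* or its intermedius biovar, which can grow at both 1.0 and 1.1%.

Use a standardized inoculum on duplicate 0, 1.0, 1.1, 1.2, 1.3 and 1.5% plates, reading after about three microaerobic days. Since validation is sparse, borrow genotyped strains of all three types to check the dividing line. Publish the concentrations tested and the highest tolerated, describing the subspecies as presumptive unless genetically confirmed.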